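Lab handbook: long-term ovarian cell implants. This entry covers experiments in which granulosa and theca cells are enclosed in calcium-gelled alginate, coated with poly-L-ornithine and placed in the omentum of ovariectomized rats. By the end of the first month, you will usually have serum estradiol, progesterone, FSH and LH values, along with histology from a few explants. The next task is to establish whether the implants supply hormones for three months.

Estradiol can fall from around day 40-60 while progesterone stays level, gonadotropins remain suppressed and explants show intact capsules, live cells and little fibrosis. Those checks therefore cannot establish sustained output. Results vary between labs for unknown reasons, and uncoated subcutaneous calcium beads can hold output for 12 weeks, so check your own preparation.

1. Assay estradiol with the other hormones every week through day 90. This matters most, because first-month values cannot reveal a later loss.
2. Consider a strontium-gelled arm beside the calcium arm, after piloting its concentration. It may prevent the fall, although evidence is thin.
3. Include intact rats and crosslinker-matched empty-capsule controls, because you need reference levels and strontium affects bone.
4. Divide the treated-minus-empty estradiol difference on day 90 by that on day 30. Stable output gives about one. Compare individual slopes after day 40 as well.
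5. Stain early and late explants with von Kossa, since appearance cannot confirm mineral.
6. If only estradiol falls, suspect the gel first. If both arms decline or progesterone rises, investigate cell loss, oxygen supply and luteinization.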